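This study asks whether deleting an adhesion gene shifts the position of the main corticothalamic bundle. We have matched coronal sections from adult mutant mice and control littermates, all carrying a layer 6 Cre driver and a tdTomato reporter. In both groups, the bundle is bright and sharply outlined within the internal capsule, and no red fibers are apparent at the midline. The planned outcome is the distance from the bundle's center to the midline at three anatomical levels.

The reporter images will be analyzed as collected. Reporter crosses can mislead when a dark region is taken to lack a projection, because dispersed axons may fall below detection even while a bundle shines. Testing that kind of claim requires a strong Cre-dependent virus delivered to one side. Here the outcome is the position of a dense tract that is plainly visible in both genotypes, which is something reporters show well.

We will first code the images to conceal genotype and identify the three levels from anatomical landmarks. At each level, we will outline the bundle using a fixed rule, find its centroid and measure the distance to the midline. We will also express this distance as a fraction of hemisphere width to account for brain size.

Left and right values will be averaged within each mouse. For each level, we will report the difference between genotypes with its confidence interval, using animals as replicates. Conclusions will concern the position of the main bundle, so no injections are planned.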